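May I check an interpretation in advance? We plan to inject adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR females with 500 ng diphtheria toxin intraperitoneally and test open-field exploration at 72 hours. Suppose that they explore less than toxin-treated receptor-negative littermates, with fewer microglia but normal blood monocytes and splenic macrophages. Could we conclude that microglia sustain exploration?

That inference treats a short list of spared populations as proof that your markers select nothing else. Identity genes get reused by other cell types, whose behaviour is then mistaken for the target's. In RB1-deficient retinal organoids, ganglion neurons seem to proliferate because dividing cone precursors wear their marker.

Your hidden population is the lung interstitial macrophage, which expresses both Tmem119 and Cx3cr1 and is removed by roughly a tenth of your dose. Your controls retain both populations, so the comparison could overstate the role of microglia. It isn't established whether the lung loss affects behaviour.

Before concluding anything, use expression data across organs to select tissues, then pilot 0, 50, 150 and 500 ng with collections on days 1, 3 and 7. Add a 50 ng behavioural group, verifying lung depletion and intact microglia at testing, since recovery begins around day 3. Reduced exploration there would argue against microglial loss as the sole cause, while normal exploration would still leave other high-dose effects uncontrolled.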